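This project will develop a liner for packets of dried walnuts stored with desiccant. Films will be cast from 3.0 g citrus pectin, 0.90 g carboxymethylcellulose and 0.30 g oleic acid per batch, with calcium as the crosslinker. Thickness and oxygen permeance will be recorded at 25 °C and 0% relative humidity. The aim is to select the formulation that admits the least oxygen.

**Primary comparison.** Calcium propionate (354 mg, anhydrous) will be compared with calcium chloride (211 mg, anhydrous), each providing 1.9 mmol per batch. A chloride dose series alone would overlook the counter-ion, and at matched calcium, propionate makes the tighter dry oxygen barrier. Because findings are not consistent across laboratories, we will verify the advantage here.

**Replication.** Each salt will have at least four independently prepared films, cast and dried identically.

**Outcome.** We will multiply each film's oxygen permeance by its thickness, then report the mean and spread for each salt. The improvement is expected to be no more than about sixfold and could be much less.

**Interpretation.** Propionate raises the casting pH from roughly 3.5 to 4.5, which might allow more carboxyl groups to crosslink. Our comparison addresses performance only and will not identify the mechanism.

**Decision.** Absent a clear reduction, we will exclude pinholes, cracks, leaks and readings at the instrument's limit before selecting chloride. If the reduction exceeds replicate scatter, we will select propionate.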